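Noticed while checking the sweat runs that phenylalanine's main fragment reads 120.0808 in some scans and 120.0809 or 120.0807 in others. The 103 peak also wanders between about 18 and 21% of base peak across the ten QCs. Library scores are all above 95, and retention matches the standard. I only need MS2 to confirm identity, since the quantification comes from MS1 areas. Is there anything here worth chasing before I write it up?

No, there's nothing to chase. That fragment's calculated m/z is 120.0808, so 0.0001 either way is less than 1 ppm, which is normal scan to scan scatter. A 103 peak at 18 to 21% is also steady for a minor fragment, and it doesn't enter your MS1 quantification.

With matching retention and MS2 from a standard run under the same conditions, you can report an MSI level 1 identification. You could write, "Phenylalanine was identified by retention time agreement with an authentic standard and MS2 library matching (scores above 95), and quantified from MS1 peak areas." Add your mass tolerance, collision energy, library name and the CV of the MS1 areas across the ten QCs, and go ahead with the write-up.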